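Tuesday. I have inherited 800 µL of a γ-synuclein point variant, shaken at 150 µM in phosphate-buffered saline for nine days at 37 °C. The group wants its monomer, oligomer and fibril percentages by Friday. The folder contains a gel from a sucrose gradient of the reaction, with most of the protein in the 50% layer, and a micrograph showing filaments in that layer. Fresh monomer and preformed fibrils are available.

The micrograph tells me that fibrils are present, but it cannot tell me their share of the mass. Dense oligomers could occupy the same layer. Since they resist a brief spin in plain buffer, I need to take the fibrils out that way first.

I will mix without sonicating, keep half, and spin 400 µL without sucrose at 100,000g for 30 minutes. HPLC will give me s, the supernatant concentration over the unspun concentration.

That supernatant may hold more than monomer, so it goes straight onto 10–50% sucrose steps at 113,000g for 4 hours. Monomer, fibrils and whole reaction get their own tubes. From volume-corrected gel bands, bottom included, I will check recovery and find m, the recovered share in the monomer control's zone.

I can then report fibril as 100(1 − s)%, monomer as 100sm% and oligomer as 100s(1 − m)%.

I also need grids of the pellet and of the bottom fractions with and without pelleting. If short fibrils escaped, I will spin longer and verify that the fibril control clears. An ambiguous pellet gets reported as pelletable material.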